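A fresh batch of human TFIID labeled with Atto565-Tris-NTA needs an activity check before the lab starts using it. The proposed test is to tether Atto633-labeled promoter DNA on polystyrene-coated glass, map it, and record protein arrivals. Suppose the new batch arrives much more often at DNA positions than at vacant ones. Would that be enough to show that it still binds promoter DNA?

Start from what produces a count. The software records an arrival whenever protein fluorescence appears close enough to a mapped coordinate. It cannot see what holds the protein there, and in this system the Atto633 on the DNA appears to attract the labeled TFIID. As simple bookkeeping, the arrival rate per mapped position is

R(mapped) = R(surface) + R(DNA) + R(dye).

Vacant positions have neither DNA nor dye, so

R(mapped) − R(vacant) = R(DNA) + R(dye).

The batch check concerns R(DNA), yet the difference could be positive even for a batch that binds DNA poorly. Tighter alignment cannot separate the terms, because the dye and the DNA share a position. A mutated promoter with the same label has both terms too.

Why would the protein go to the dye? The two labels may stick to each other, or TFIID itself may stick to Atto633. Either is possible, and under the second, relabeling the protein would accomplish nothing. We need not choose between them, because both require Atto633 to be present when the protein is, whereas mapping requires it only beforehand. Removing it in between addresses either cause.

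The procedure follows from that order.

1. Make the promoter fragment with a unique NdeI site in the Atto633 primer, positioned so that about ten nucleotides are cut away.
2. Attach the fragment by its opposite end, keeping the promoter on the tethered side of the cut.
3. Record the coordinates of the DNA and of vacant reference positions.
4. Digest with NdeI in the chamber and wash. This removes around 95% of the dye, which should not be read as a known percentage drop in R(dye).
5. Add the new TFIID, count arrivals at the recorded coordinates, and subtract the vacant rate.

Accept or reject the batch on its binding to the digested DNA.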